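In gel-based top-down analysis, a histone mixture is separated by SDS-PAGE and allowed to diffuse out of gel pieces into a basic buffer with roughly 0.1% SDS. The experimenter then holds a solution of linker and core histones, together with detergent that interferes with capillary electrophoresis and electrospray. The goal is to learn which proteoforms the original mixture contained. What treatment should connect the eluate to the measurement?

A proteoform's signal at its true mass is proportional to its starting amount, times the fraction recovered, times the fraction left chemically unaltered. Cleanup must keep both fractions high.

Conventional acetone precipitation threatens both. Recovery of H1 can fall below detection, and surviving histones can acquire +98 Da satellites resembling proteoforms, probably from acetone condensing in base. Neither cold nor speed removes the base, and neither protects reliably.

It follows that the precipitant should acidify the sample while retaining H1 in redissolvable form. Trichloroacetic acid does so. Adding V/3 of 100% (w/v) stock to volume V gives 100% × (V/3)/(4V/3) = 25%. Incubate on ice for 30 minutes and centrifuge at 10,000 × g for 10 minutes at 4 °C.

The acidic pellet should now tolerate two brief, ice-cold acetone washes. Acetone must leave before base returns, so air-dry, dissolve in water, and vacuum-dry before adding 50 mM ammonium acetate, pH 9.

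Recovery still favors H1 over H4, so family ratios require correction. Because experimental support is sparse, verify recoveries and masses with a five-histone standard.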